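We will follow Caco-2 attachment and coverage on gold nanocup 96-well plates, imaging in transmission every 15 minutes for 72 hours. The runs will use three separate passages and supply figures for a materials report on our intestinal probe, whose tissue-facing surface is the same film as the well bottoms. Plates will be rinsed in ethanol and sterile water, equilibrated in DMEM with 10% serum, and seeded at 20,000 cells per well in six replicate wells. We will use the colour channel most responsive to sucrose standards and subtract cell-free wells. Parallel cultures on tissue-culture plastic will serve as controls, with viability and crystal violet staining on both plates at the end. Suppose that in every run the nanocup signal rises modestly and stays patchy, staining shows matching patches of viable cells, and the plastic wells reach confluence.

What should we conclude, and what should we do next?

The staining is the most informative part of this outcome. A nanocup signal senses only material very close to the gold, so a modest rise alone could hide a complete monolayer with few close contacts. A poorly chosen colour channel could also understate coverage. Here, however, crystal violet shows cells in the same patches as the signal, which makes an optical explanation unlikely. Loss during staining is equally unconvincing, since the gaps were visible in the live images beforehand.

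Confluence on plastic across three passages argues against poor cells, bad medium or inadequate seeding. Ethanol carryover is unlikely after a water rinse and equilibration, and viable patches weigh against gross toxicity, although they say nothing about cells that detached earlier. The likeliest reading is that serum-conditioned nanocup gold supports Caco-2 attachment or spreading less well than treated plastic. These data do not separate the effects of gold chemistry, wetting and topography.

It would be natural to treat this as a culture problem and add collagen or plasma treatment until a monolayer forms. That would make sense if the plate were merely a tool for studying the cells. But the film is the probe's tissue-facing material, and its behaviour is the subject of the report. Modifying it would risk producing attractive figures of a surface that the probe does not have. Limited adhesion may even suit the device, depending on whether it should integrate with tissue or withdraw cleanly.

Report the result as it stands, with no further optimization. Show the time courses beside the matched staining and plastic controls, treating the three passages as the independent replicates. The supported conclusion is that the unmodified film carries viable but incomplete Caco-2 coverage over 72 hours in serum-containing medium, under conditions in which plastic reaches confluence.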